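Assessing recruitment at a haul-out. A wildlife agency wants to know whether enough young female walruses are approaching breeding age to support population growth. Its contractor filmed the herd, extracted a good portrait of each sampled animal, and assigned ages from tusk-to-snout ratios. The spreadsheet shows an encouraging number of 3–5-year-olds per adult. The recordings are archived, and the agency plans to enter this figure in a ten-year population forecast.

Verify the ages before running the forecast. Even an attractive portrait often shows the tusk slightly tilted and therefore too short. Every adult misread as a 3–5-year-old both enlarges the numerator and shrinks the denominator of the recruitment index, making the forecast too optimistic.

Retrieve about 40 seconds of recording on either side of each portrait. Compare the frames, choose the one with the tusk closest to a right angle to the viewing direction, and recalculate. A female reaches the 6+ group when tusk length is at least 0.65 of snout width or 1.05 of snout depth. Rebuild the index from these assignments.

Broad grouping alone gives incomplete protection. Although few animals overall switch broad groups, something like a quarter to a third of apparent 3–5-year-olds may move into the adult group. The evidence for that fraction is too slight to justify using it as a correction, so tabulate the changes in your own material.

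Where remeasurement is impossible, describe the index as probably inflated, and do not present it as evidence of strong recruitment.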